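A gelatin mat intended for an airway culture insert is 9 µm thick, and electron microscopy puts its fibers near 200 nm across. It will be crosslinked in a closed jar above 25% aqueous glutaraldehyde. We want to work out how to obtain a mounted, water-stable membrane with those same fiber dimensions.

Ordinarily the mat is exposed alone, but the solution releases water as well as crosslinker, and damp gelatin can fuse before it sets. Weaker treatment sacrifices stability. We therefore need something that absorbs water yet stays soluble after glutaraldehyde exposure, and polyvinylpyrrolidone does both. Spin 175 µm of it, add the gelatin, and expose them together for 90 minutes in a hood. The backing becomes a film while the gelatin keeps its diameter. Mount dry, dissolve that film, quench and wash. This mechanism is unproven, so image an unbacked control too.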